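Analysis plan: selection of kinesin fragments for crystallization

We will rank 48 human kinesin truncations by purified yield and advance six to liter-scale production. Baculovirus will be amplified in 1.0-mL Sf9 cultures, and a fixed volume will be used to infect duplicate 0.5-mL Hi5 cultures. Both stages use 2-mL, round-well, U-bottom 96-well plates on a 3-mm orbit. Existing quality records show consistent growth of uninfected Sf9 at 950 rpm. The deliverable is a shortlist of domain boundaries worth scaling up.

Generate all ranking data at 1,200 rpm, from cell growth and transfection through amplification and expression. At 950 rpm, Hi5 and infected Sf9 are liable to settle even though healthy Sf9 stay suspended, because sinking velocity rises with diameter squared. The shortlist could then reflect uneven virus dose and poor growth as much as domain boundaries.

Before screening, we will confirm the orbit and test Hi5 and visibly swollen Sf9 at their working volumes, since the recommended speed has support from only one laboratory. Acceptance requires no sediment immediately after stopping, no rise in upper-liquid counts after resuspension, maintained viability and dry seals. Any speed comparison will include 1,000, 1,200 and 1,400 rpm.

Cultures will remain under breathable seals at 27 °C and about 70% humidity for at most four days. Flask controls will provide reference titers and yields.

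No fragment will be rejected until settling has been excluded. Those with weak infection-marker fluorescence will be retested after a second amplification. We will then rank mean yields and select six.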